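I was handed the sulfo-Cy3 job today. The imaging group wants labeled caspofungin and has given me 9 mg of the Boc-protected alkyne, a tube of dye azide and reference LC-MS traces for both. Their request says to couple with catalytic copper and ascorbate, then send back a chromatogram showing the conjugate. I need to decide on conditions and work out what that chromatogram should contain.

A conjugate peak arises only when available copper(I) joins the alkyne to the azide. Caspofungin binds metals, and Boc leaves its many hydroxyls and amides exposed. They could plausibly soak up a catalytic dose, leaving me a trace of nothing but starting materials. My main decision, then, is to include 2,2′-bipyridine immediately.

I'll make the peptide 8 mM in DMF under argon and add two equivalents of dye. My guess at loadings is 0.2 equivalents of copper(I) iodide premixed with 0.2 of bipyridine, followed by 0.4 of sodium ascorbate. After two hours at room temperature, I'll look for less alkyne and a new peptide peak with dye absorbance. Its ions must fit the sum of the two starting masses. If conversion lags, I'll go to 60°C.

There is little evidence behind this, and not every lab has the problem, so a small ligand-free vial will tell me whether it matters here. Only once I see product will I purify on C18, test Boc removal on a little of it, and then deprotect and repurify the rest.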